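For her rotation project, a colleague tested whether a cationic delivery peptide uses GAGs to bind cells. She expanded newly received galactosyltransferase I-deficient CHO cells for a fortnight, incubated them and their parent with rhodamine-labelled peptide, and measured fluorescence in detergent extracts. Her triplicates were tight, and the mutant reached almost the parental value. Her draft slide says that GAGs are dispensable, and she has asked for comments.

The slide should say "inconclusive", because nothing shows that the mutant lacked heparan sulfate (HS) when she used it. A fortnight can be enough for HS-positive cells in a new stock to become dominant. They would erase most of a real difference, extraction would conceal them, and the triplicates would still be tight.

Her priority is a cell-by-cell check alongside a repeat assay. She should let both lines recover from trypsin for about an hour, stain with 10E4, and examine viable cells by flow cytometry against a secondary-only sample. A positive peak in the mutant means her control has failed.

In that event, she should distribute 0.5–1 cell per well, confirm single colonies under the microscope, and stain about twenty to find negative and positive siblings. After binding peptide on ice, she can estimate the GAG-dependent signal from the medians:

(positive clone − its unstained value) − (negative clone − its unstained value).

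Some cationic peptide will probably remain on the negative clone. She should describe that portion as HS-independent, since other anionic surface molecules remain untested.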